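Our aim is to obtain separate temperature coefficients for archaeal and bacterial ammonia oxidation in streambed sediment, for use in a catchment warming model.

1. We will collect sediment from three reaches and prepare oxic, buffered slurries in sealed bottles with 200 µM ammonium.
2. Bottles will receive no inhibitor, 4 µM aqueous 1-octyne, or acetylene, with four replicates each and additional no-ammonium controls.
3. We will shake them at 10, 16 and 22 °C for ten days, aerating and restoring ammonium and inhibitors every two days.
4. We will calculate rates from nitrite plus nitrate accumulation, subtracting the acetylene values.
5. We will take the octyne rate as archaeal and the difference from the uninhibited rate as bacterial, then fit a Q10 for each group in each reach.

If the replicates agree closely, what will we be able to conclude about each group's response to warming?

The rates depend on oxidized ammonium staying in the nitrite and nitrate pools. Some could be denitrified or assimilated, but shaking and aeration should limit anoxic pockets, and plentiful ammonium discourages nitrate uptake, so I expect small losses. Restoring ammonium also largely covers sorption to clay and any extra substrate the archaea gain when their competitors stop.

I am less comfortable about the octyne. It can move into the headspace, stoppers and sediment organic matter, or be degraded, all at rates that depend on temperature. Redosing limits the cumulative loss but does not guarantee 4 µM in the water. If warm bottles fall below an effective dose, surviving bacterial activity will be counted as archaeal, raising one coefficient and distorting the other.

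My larger concern is that the oxidation fuels the production of new nitrifiers. With ten days of repeated feeding, populations could double several times at 22 °C and barely change at 10 °C. Accumulated product then reflects both activity per cell and the number of cells grown. If the warm bottles averaged just twice the population of the cold ones, a true Q10 of 2 would appear to be about 3.6. Acetylene subtraction cannot correct this, and the no-ammonium bottles would not experience the same growth. Nor would the error cancel between groups, since this ammonium supply is likely to favor bacteria. Replicates would share all of these biases, so they could agree closely and still mislead.

As written, I think you could conclude how octyne-resistant and octyne-sensitive nitrification develop in fed slurries at each temperature. I am fairly confident that those values would be unsafe as physiological Q10s in a catchment model, and I expect them to overstate the immediate response to warming.

I would keep the treatments but fit the coefficients to initial rates, sampling several times over roughly the first 24 hours after temperature equilibration and using only the interval in which accumulation is linear. I would also measure dissolved octyne at the end of that interval for each sediment and temperature. The results could then reasonably be reported as temperature coefficients of potential activity for the two operationally defined groups.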